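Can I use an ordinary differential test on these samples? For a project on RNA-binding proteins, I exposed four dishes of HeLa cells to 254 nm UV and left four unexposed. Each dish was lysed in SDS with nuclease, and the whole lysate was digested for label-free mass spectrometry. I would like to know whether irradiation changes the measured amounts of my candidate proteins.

Best answer: Yes. Log-transform and normalize the intensities, run a moderated t-test with dishes as replicates, and control the false discovery rate. Look at the confidence intervals before describing any candidate as unchanged.

Comparing separately processed UV and control samples goes wrong when you collect a Trizol interphase and read enrichment as RNA binding. Crosslinked complexes bring extra free protein into that layer, so the unirradiated tube understates the background in every replicate. That experiment calls for mixing isotope-labeled irradiated and unirradiated cells before extraction, then confirming binding with an RNase-dependent gel shift.

You digested the whole lysate, however. There is no interphase whose recovery of free protein could rise with UV, and you are asking only about amounts. Your unexposed dishes are the right control, and you need neither pooling nor a gel shift to answer this question.

Go ahead with the usual analysis, and report the fold changes and adjusted p-values as differences in measured abundance after irradiation.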